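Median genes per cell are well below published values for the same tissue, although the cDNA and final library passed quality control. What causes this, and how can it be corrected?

The likeliest cause is too few reads per cell, which cDNA and library QC cannot reveal. Check reads per cell and sequencing saturation in the pipeline summary. Below about 20,000 reads per cell, or with saturation under roughly 60%, resequence the same library towards 40,000 to 50,000. Above 80% saturation, more reads will add little.

Next, inspect the barcode rank plot and a histogram of log UMIs. Many more cells than expected, with a separate low peak, suggests that empty droplets are dragging down the median. If that peak lacks markers of its own, tighten cell calling. In Cell Ranger, try `--force-cells` about 20% above expected recovery, keeping part of the low peak visible so that good cells are not cut, then filter at each library's trough.

High mitochondrial content, or under 70% of reads in cells, points to damaged cells, whose leaked RNA still makes good-looking cDNA. This needs a new prep with gentler, shorter dissociation, dead cell removal and prompt loading, ideally above 85% viability.

If transcriptome mapping is low, check the reference and rerun with introns included, especially for nuclei.

Before paying for anything, make sure the comparison is fair. Papers often report medians after filtering, and chemistry, cells versus nuclei, and cell composition all shift the number. Compare one cell type at matched depth. If your expected populations resolve clearly, the data may be fine as they are.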